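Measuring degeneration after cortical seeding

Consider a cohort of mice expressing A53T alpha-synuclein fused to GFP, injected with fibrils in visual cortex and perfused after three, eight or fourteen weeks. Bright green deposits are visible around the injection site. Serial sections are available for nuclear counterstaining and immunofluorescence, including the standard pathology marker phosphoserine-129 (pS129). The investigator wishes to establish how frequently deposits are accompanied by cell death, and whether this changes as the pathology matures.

The order of scoring largely determines the answer. Inclusions should be defined by GFP morphology and tested for pS129 afterwards. Although most carry the modification, those without it often adjoin pyknotic nuclei, so a two-marker definition loses few inclusions but potentially much of the death. GFP is a sound criterion because the fluorescent deposits correspond to fibrils ultrastructurally.

Establish intensity and size thresholds in unseeded transgenic cortex. Without displaying pS129, sample fields and record intense, compact or flame-shaped deposits. Assign each to a nucleus in three dimensions, then assess pyknosis, phosphorylation and cell type independently, retaining marker-negative cells. Express pyknotic hosts as a proportion of all hosts in each animal. Tabulate this by pS129 status as well, since the size of the bias is not well established. Anti-GFP, ubiquitin and TUNEL staining help validate the calls.

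Interpreting the time course requires NeuN, GFAP and Iba1 on adjacent sections. Affected neurons typically die within days to weeks, while astrocytes persist and may eventually hold about nine-tenths of inclusions. These estimates derive from one strongly overexpressing line and should be checked in a pilot.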